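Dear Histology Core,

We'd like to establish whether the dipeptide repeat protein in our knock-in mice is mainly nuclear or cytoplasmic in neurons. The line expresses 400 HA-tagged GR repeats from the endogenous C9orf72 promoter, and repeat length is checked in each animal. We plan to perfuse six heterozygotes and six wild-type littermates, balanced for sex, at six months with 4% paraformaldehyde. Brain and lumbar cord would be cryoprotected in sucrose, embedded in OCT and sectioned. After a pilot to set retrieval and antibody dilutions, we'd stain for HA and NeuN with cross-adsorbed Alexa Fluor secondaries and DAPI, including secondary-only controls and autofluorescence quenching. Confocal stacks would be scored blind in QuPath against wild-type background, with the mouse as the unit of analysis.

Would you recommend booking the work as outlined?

Thank you for the outline. The first thing to weigh is detectability, because the endogenous C9orf72 promoter may give modest expression, and autofluorescence can resemble cytoplasmic puncta. Your pilot, quenching and wild-type littermates address this well. The littermates are especially useful because they reveal nonspecific binding of the HA antibody, which secondary-only sections cannot show. If either primary is raised in mouse, those secondary-only sections will also expose background from endogenous immunoglobulin.

A second question is whether HA faithfully reports where the repeat protein sits. Poly-GR binds nucleic acids and can enter dense assemblies, so epitope access might differ between compartments. However, you are already optimising retrieval, and HA avoids the cross-reactivity that repeat antibodies can have with native arginine- and glycine-rich proteins. Cleavage of the tag is conceivable, but nothing here suggests it, and checking repeat length in each animal guards against scoring a contracted allele.

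Redistribution during processing would matter more if you were using unfixed or solvent-fixed sections. Paraformaldehyde perfusion crosslinks the protein in place before sucrose treatment and freezing, so substantial movement is unlikely. Six months gives only one snapshot, but that is sufficient to describe localisation at that age.

Finally, NeuN is strongest in the nucleus and does not outline distal processes, which could bias a whole-cell measurement. It normally labels enough of the cell body to identify surrounding cytoplasm, though, and DAPI defines the nucleus independently. Confocal stacks also let you distinguish signal inside the nucleus from signal lying just above or below it. The result will describe neuronal cell bodies, which is the usual meaning of this comparison.

I would recommend booking the work as outlined. I am fairly confident that the design can distinguish mainly nuclear from mainly cytoplasmic protein. The main remaining risk is weak specific signal, and your planned pilot should reveal that before the full set is stained.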